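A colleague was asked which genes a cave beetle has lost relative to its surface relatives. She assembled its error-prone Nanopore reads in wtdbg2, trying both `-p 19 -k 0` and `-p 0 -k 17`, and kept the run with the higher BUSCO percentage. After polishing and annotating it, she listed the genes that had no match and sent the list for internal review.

Review: Some apparent losses may be sitting in the rejected assembly. Your settings use homopolymer-compressed and ordinary k-mers, which can leave different gaps even at similar BUSCO totals. Please compare the raw runs by BUSCO identifier and by alignment. If the rejected run contributes genes or joins, use quickmerge, taking the more complete run as query. Accept the result only if, at equal polishing, it is more complete and contiguous than both, with sensible size and little added duplication. Then polish, reannotate and check the remaining absences against the reads.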